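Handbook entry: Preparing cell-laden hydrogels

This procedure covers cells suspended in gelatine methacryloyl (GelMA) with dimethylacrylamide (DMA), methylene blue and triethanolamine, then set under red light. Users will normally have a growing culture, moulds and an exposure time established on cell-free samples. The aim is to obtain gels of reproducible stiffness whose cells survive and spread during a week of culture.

1. Limit DMA to about 2%, and refrigerate moulds and medium. Toxicity increases with concentration and, sharply, with temperature.
2. Dissolve GelMA warm, cool it while keeping it pipettable, and add newly harvested cells. Time the chilling identically for every batch, because it stiffens some formulations.
3. **Cure at 4 °C.** For 4% GelMA, begin with ten minutes at 625 nm and about 44 mW/cm². Cold probably slows monomer entry into cells.
4. **Wash at 4 °C too.** Use one or two ten-minute washes of about 3 mL per 50 µL gel. Most DMA can outlast a short cure, so hurrying into warm medium does not protect the cells.
5. Exchange the medium before incubating, to discard the extracted monomer.
6. Confirm that a blank withstands an hour at 37 °C, because cold gelation can disguise undercuring. Measure stiffness whenever the curing temperature changes.
7. Record viability and spreading on days 0, 1 and 7 to catch delayed death. Run room-temperature controls and test new cells for cold tolerance, since the supporting evidence covers only one fibroblast line.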